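Near the midline of the mouse midbrain, some neurons glow green with the dopamine neuron reporter Pitx3-eGFP while having little or no dopamine machinery. Sort the green cells and these come along. The pooled RNA then understates dopamine transcripts and overstates those for other transmitters.

Now take a surface profile that purifies glial progenitors from spinal cord. In embryonic rat dorsal forebrain, neurons share it and make up most of the harvest, although the sorter reports excellent purity. In each case, selection works faithfully on a marker that belongs to several kinds of cell.

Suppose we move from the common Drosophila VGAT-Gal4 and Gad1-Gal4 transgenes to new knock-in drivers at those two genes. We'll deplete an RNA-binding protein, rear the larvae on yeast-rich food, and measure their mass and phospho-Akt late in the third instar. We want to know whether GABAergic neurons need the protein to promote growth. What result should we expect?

Once again we're equating a marker with a cell type. The driver is our sorter, and body mass is our pooled sample, blending the effects of everything selected. We might get small larvae twice and give GABAergic neurons credit that belongs elsewhere.

With the common transgenes, the larval patterns differ, both contain GABA-negative cells, and VGAT-Gal4 alone takes in the insulin-producing cells, or IPCs, which control growth. Matching phenotypes can thus have separate origins. The knock-ins may be cleaner, but we find out by staining their patterns for GABA and Ilp2.

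If IPCs appear, we test them with Ilp2-Gal4, whatever phospho-Akt says. We can't discard cells as we would from a dish, so we shield them with Ilp2-LexA and LexAop-Gal80, check that their protein returns, and ask how much mass returns with it.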